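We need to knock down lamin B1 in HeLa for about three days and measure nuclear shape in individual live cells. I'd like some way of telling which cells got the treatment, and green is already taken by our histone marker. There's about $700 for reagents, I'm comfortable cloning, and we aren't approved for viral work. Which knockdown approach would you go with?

I'd use a transiently transfected plasmid expressing mCherry with a miR-E shRNA in its 3' UTR. Marker and hairpin come from the same transcript, so red identifies the treated cells and roughly reports their dose. A backbone, oligos, sequencing and a small lamin B1 antibody should just about fit $700 if you already have transfection reagent.

Clone three LMNB1 hairpins chosen with SplashRNA, plus a non-targeting control, behind CMV or EF1α. Transfect about 500 ng per well of a 24-well plate, then replate onto glass the next day, sparsely enough that the cells keep dividing. Lamin B1 is long-lived, so depletion depends largely on dilution through division. Image at both 72 and 96 hours in the pilot, since three days may give only partial loss.

After that first imaging run, fix the cells and stain lamin B1 in far-red. This shows how red a cell must be to count as depleted, whereas a western would be diluted by untransfected cells. Keep the best two hairpins and compare them with control cells of similar red intensity, because transfection itself can alter nuclear shape. Segment on your histone signal and measure area, circularity and solidity, excluding mitotic and dying cells. Check blebs by eye too, as they can be chromatin-poor and missed by thresholding.

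If knockdown is weak, switch to two separate validated siRNAs at 10 nM with RNAiMAX. These usually reach nearly all HeLa cells and act sooner, so they're also the better choice if identifying depleted cells by staining afterwards is enough. Dye-labelled siRNA is a poor live marker, as much of its signal sits in endosomes.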